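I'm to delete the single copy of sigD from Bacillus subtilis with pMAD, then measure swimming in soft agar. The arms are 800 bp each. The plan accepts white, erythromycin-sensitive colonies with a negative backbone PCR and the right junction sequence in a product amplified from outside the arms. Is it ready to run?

The obvious worry is lingering plasmid, but the backbone PCR covers that. What bothers me more is that I'd be claiming something about a whole genome after inspecting one address. A local test gives the same answer whether a thing has vanished or survives somewhere else.

My junction describes the native locus, and everything else describes the vector. A sigD copy elsewhere would pass. If expressed, it could keep the cells swimming, and I'd underrate the gene.

Some B. subtilis clones do acquire a displaced copy during pMAD deletion, even from a single-copy parent. How, and how often, is unknown. So junction and vector loss aren't enough, and I'll add a PCR with both primers wholly inside the deleted sequence, avoiding stretches shared with other sigma factor genes. Parental DNA must give a band, water must not, and each candidate's DNA must amplify at an unrelated locus. I'll restreak positives, retest fresh DNA and discard any that stay positive. Only clones lacking the internal product go onto soft agar.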